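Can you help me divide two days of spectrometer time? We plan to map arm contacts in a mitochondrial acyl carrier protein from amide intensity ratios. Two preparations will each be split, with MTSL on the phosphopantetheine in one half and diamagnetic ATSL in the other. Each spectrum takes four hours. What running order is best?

Your halves differ in the group attached to a mobile tether. Such differences can change molecular contacts, and replicates faithfully repeat the bias. Tagged ubiquitin does something comparable when it consistently makes one good ligase substrate look poor while the positive control works.

ATSL can confine a carrier's arm in two lasting states, probably surface-docked, doubling crucial peaks without any mass heterogeneity. If yours behaves that way, which is only a suspicion, undersized reference peaks would stretch your distances in both replicates.

So schedule around reducing the MTSL samples themselves, one preparation per day. Record holo and paramagnetic spectra first. Add fivefold excess ascorbate to the MTSL tube, and allow two hours at 25 °C, plus time to check pH and full recovery. Record the reference last, checking against holo that its peaks are single.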